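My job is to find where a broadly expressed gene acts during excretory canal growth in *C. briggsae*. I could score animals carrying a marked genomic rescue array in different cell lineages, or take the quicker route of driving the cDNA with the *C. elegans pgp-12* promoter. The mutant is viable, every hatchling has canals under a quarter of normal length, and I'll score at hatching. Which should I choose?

Most people would worry about mistaking a mild mutant for a rescued animal, but this defect is severe and fully penetrant. What bothers me is trusting a selective tool in another species, at a stage I haven't inspected. Selectivity only describes the alternatives someone has tested. I remember that QUMA-1, a dye for folded RNA in human cells, gets much of its signal from DNA in fixed malaria parasites.

My unwanted contributors would be other embryonic cells, whose help I would misread as autonomy. In *C. elegans*, *pgp-12* and *glt-3* reporters do appear in other embryonic tissues, so *pgp-12* rescue at hatching is merely consistent with autonomy. I can only suspect the same in *C. briggsae*.

I'll take the mosaic route, asking whether normal canals track the array's presence in the excretory cell. For confirmation, I'll try the 785 bp *T28H11.8* promoter, which is cleaner in *C. elegans*. Before interpreting that rescue, I'll image its reporter in whole *C. briggsae* embryos throughout outgrowth, checking both onset and extra expression.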